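Living systems keep changing while we wait to measure them, so an early effect can be diluted or even inverted. I've just read two examples. Rapamycin's restraint of Arabidopsis roots can wear off within two days, possibly as the drug comes out of solution. A final length pools slow days with normal ones and understates sensitivity.

In mixed blood cultures, oxygen-starved natural killer cells show a weaker interferon response than controls on day three, but a stronger one after a week. Probably the controls lose output as they multiply. The late comparison points the wrong way.

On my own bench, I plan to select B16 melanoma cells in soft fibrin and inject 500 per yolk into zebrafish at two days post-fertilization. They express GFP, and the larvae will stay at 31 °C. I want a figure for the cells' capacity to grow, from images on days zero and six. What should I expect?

My ratio would pool different phases, as root length does, and could reverse the story, as the interferon reading does. Such cells can reach about two and a half times their starting burden by day three, then plunge within a day. Dexamethasone prevents the plunge, so host immunity is the probable cause. Day six could make vigorous cells look feeble.

I shouldn't count on that peak, though. Other labs get mixed results, with yolk grafts growing, stalling or fading even when another site supports them. I'll test yolk beside the perivitelline space, using one cell batch at 31 °C, and image every 24 hours. If I find a peak, peak/start will be my growth figure and final/peak my measure of persistence. If I find none, final/start will do.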